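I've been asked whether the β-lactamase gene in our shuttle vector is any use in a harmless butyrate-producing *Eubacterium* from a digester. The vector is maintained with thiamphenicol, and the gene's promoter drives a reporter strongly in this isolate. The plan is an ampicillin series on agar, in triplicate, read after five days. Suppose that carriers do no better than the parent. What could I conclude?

A silent promoter is what most people would suggest, but this one is already known to be active in the isolate.

What bothers me is that every plate repeats the same pairing of drug and medium. Replication makes a negative more certain without making it any broader, and protection that is missing in one assay can appear in a closely related one. My triplicates could therefore agree perfectly about ampicillin agar and still lead me to throw away a marker, in an organism with few to spare.

That is a real risk in the related *E. limosum*. There ampR gives nothing on ampicillin plates, yet protects in broth and allows selection on carbenicillin plates at around 15–25 µg/ml. Carbenicillin is more stable, but that isn't an established explanation, and I can't assume our isolate behaves alike.

So I could conclude only that the gene is unusable with ampicillin on this agar. Before rejecting it, I must try the related drug and liquid culture. I'll run each drug in both formats at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, looking for doses that fully stop the parent and spare the carrier. If any do, I'll test them on fresh transformants alongside a no-DNA control, and check the colonies for plasmid.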